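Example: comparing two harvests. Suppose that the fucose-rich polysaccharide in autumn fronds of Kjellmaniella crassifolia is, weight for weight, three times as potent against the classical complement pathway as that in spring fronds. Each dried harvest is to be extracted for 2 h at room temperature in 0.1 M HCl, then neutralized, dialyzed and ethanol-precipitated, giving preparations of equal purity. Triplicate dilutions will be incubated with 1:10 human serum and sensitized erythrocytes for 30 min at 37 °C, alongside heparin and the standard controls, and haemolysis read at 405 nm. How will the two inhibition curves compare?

Complement inhibition by these polysaccharides depends on sulfation and chain length, so the first question is how much of either is lost in acid. At pH 1, sulfate esters and fucosyl linkages hydrolyse appreciably over tens of minutes to hours at 80 °C. Assuming an activation energy of roughly 100 kJ/mol, room temperature slows this several hundredfold, making the 2 h extraction equivalent to well under a minute of hot treatment. A few cuts in long chains are possible, but extensive desulfation or conversion to inactive fragments is unlikely. To erase the difference, the autumn material would have to lose two thirds of its potency while the spring material lost none. Mild, identical treatment should come nowhere near that.

The second question is whether the assay saturates. Serum at 1:10 generally supplies several times the complement needed for half lysis, so low inhibitor doses may show no effect. That reserve raises the dose required for both preparations alike, preserving their ratio provided the dilutions span both transitions.

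Finally, a polyanion could bind the calcium and magnesium that the pathway needs. At an illustrative 10 µg/mL, the polysaccharide supplies roughly 0.03 mM sulfate, against about 0.15 mM calcium and at least 0.5 mM magnesium in the usual buffer. Binding is also weak, so depletion would become plausible only at far higher doses.

The two curves should therefore be roughly parallel sigmoids on a logarithmic concentration axis, with the autumn curve shifted about threefold, or 0.48 log units, towards lower concentrations. Its IC50 will be about one third of the spring value: if spring material needs 30 µg/mL, for example, autumn material will need about 10. Both should approach full inhibition at high doses, with the difference clearest around their midpoints.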